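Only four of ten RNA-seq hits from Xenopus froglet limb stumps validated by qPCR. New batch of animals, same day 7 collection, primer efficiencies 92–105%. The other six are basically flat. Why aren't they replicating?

Most likely those six were false positives or overestimates, which is common when top hits are picked from few replicates. Plot their counts per animal. Low counts, one outlier or a marginal adjusted p-value would explain it.

The next possibility is that the batches differ in froglet size, temperature or how much stump was collected. Finally, your primers may measure a different isoform or, in laevis, both L and S homeologs, which good efficiency doesn't exclude.

The quickest test is qPCR on the original sequenced RNA. If the changes appear, the assays work and the difference lies between cohorts. If they don't, redesign the primers against the exons and homeolog that changed. Without that RNA, check the primers against your read coverage, then test six to eight closely matched animals per group and drop whatever stays flat.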